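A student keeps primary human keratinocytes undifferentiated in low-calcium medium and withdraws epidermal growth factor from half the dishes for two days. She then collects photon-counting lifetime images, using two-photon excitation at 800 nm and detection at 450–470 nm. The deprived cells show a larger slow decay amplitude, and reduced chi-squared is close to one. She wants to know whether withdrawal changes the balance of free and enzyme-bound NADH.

**1. Most people would begin by labeling the fast amplitude free NADH and the slow amplitude bound NADH. Why is that unsafe here?**

Keratin accounts for about a fifth of the protein even in basal keratinocytes. It emits in her detection band, and its lifetime near 1.5 ns resembles that of bound NADH. If it contributes a share k of the slow amplitude, her free-to-bound ratio is approximately the true value multiplied by (1 − k), with k unknown. A good chi-squared does not prove that there are only two emitters. Neither a third exponential nor a mitochondrial mask dependably removes keratin, because the signals overlap in both time and space.

**2. Which change matters most, and how should she verify it?**

She should move excitation to 720–750 nm and keep her emission filter. Keratin becomes much more prominent from about 780 nm upward. To verify the choice, she should measure solutions of NADH, keratin and both together at intervals between 725 and 810 nm, followed by her keratinocytes and keratin-free fibroblasts. An upturn toward 1.5 ns that the fibroblasts lack suggests keratin. All dishes should then be imaged at a single wavelength below the upturn.

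**3. How should she analyze and challenge the new data?**

She should fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂) convolved with the instrument response, then compare the groups' distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This average is steadier than its components but still contains keratin, and a₁/a₂ remains an apparent ratio.

An immunoblot will show whether withdrawal alters keratin abundance. Ideally, she should also silence keratin 5 or 14 and look for a shorter τm than in non-targeting controls. Because silencing may affect metabolism, pH or viscosity, this can indicate interference without giving her a number to subtract.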